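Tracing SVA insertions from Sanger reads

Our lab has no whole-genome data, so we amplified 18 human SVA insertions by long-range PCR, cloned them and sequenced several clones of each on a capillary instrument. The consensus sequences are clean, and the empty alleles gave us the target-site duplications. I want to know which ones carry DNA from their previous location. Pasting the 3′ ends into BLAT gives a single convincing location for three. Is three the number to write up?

Accepted answer: Treat three as a minimum. Whatever the instrument, a search for single locations misses two kinds of real transduction.

Start with the ends that returned nothing. Compare them with the subfamily consensus and look before the downstream duplication for anything besides poly(A) and stray substitutions. Even nine or so bases can be inherited, often being the parent's own target-site duplication, and BLAT cannot place something that small. Find likely parents through subfamily and shared variants, download them with their flanks, and align your full insert. Accept a match that begins with the parent's duplication, right after its tail. Leave other extras unresolved.

Next, reopen results with several locations, without masking repeats. A location trailed by poly(A), or sitting with an SVA between one pair of duplications, is probably another recipient. The original has neither mark and is usually found in chimpanzee.

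Show totals with and without the tiny matches, whose error rate is unknown. For N parents and k bases, N/4^k estimates chance matches, but it flatters A-rich sequence, so also try flanks from unrelated SVAs.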